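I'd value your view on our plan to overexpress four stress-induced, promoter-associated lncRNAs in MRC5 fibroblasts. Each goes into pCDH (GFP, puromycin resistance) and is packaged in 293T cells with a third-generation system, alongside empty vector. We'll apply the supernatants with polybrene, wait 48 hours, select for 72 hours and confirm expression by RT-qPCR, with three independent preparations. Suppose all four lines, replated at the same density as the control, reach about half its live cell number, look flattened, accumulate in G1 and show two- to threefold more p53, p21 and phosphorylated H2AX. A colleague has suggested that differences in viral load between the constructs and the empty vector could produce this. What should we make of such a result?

Your colleague's mechanism is possible, since a heavy lentiviral dose can trigger damage signalling and p53 in fibroblasts. It would, however, require all four constructs to deliver substantially more virus than the empty vector across three preparations. Inserts generally leave titre unchanged or reduce it, so your control probably receives the most virus. Polybrene, spent 293T medium and carried-over transfection reagent can all stress MRC5 cells, but they are shared with the control, as is GFP.

Puromycin could work in the opposite direction. With lower titres, more cells would die during selection, and surviving untransduced cells could be stressed. To halve the yield and shift the whole population's markers, those survivors would need to be numerous. A dose that clears untransduced MRC5 cells in 72 hours makes that unlikely, and replating equal live numbers removes the direct effect of selection losses. Similar GFP positivity and brightness across the lines would largely settle this, particularly if GFP and resistance share a transcript.

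The remaining question is specificity. Four RNAs giving the same phenotype could reflect a burden from abundant ectopic transcription, which the empty vector matches imperfectly. However, expressing an arbitrary insert from this type of vector does not usually arrest fibroblasts, and these four were chosen for a shared connection to stress. This limits the mechanistic claim more than it undermines the observation.

I would read the result as evidence that overexpressing these lncRNAs slows proliferation, with G1 accumulation, p53-p21 activation and damage signalling. Viral load is an unlikely explanation, and comparing GFP and vector copy number in your existing lines is a sufficient check. An unrelated transcript of similar length would test sequence specificity. The flattening suggests senescence, but that needs evidence of durable arrest, while a role for the endogenous RNAs needs knockdown under stress.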